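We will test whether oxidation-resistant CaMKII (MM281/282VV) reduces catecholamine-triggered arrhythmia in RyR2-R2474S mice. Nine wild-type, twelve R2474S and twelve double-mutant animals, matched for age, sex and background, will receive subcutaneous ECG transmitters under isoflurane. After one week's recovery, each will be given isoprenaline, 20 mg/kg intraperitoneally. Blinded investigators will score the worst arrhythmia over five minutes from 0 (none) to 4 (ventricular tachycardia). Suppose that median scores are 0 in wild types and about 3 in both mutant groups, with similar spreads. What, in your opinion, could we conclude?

A negative comparison is informative only if the challenge exposes the phenotype. Catecholaminergic arrhythmia is classically provoked by exercise in patients, and mice, with their high resting sympathetic tone, often need a strong stimulus. Isoprenaline alone could therefore be insufficient. The method relies on intact beta-adrenergic signalling and a susceptible calcium release channel, however, and these conscious, recovered animals have both. A median of 3 in R2474S mice against 0 in wild types shows that provocation worked.

The opposite concern is that 20 mg/kg, a very large dose, could overwhelm partial protection. Yet wild types remain largely unaffected, and the mutant median lies below the top of the scale, with room to fall. Substantial protection should have been visible. A worst-event score in twelve animals per group could still miss a modest reduction in arrhythmia frequency or duration.

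The reasonable conclusion is that the MM281/282VV substitution does not appreciably reduce the severity of acute isoprenaline-triggered arrhythmia in R2474S mice. Oxidation at these methionines is therefore not required for that response, which is plausible because calcium-calmodulin binding and autophosphorylation can still activate the kinase, and the channel is already sensitised. The result does not show that CaMKII itself is dispensable, nor does it exclude a small effect or a role for oxidation under chronic stress.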